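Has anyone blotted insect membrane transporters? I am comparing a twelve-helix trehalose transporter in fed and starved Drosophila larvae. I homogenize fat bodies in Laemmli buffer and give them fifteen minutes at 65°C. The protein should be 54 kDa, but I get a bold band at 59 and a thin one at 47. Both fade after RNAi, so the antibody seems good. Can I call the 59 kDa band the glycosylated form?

A pair like this can arise in the sample tube. Membrane helices bind SDS unusually, often placing even a glycosylated monomer below its calculated size. As the chains denature in warm SDS, most can stick together irreversibly and form a clean band only some 25% higher. RNAi would reduce both, so it cannot settle your question.

Prepare one batch of tissue two ways. Treat half as before. Freeze-thaw the rest with protease inhibitors and spin down membranes for 30 minutes at 100,000 g and 4°C. Give them a night at 4°C in buffered saline containing inhibitors and 1% dodecyl maltoside, then spin again. Let the supernatant stand overnight in reducing sample buffer at room temperature, and load adjacent lanes.

If 47 takes over in the gentle lane, 59 is probably aggregate, and it should creep back during 2.5 hours at 37°C. If 59 holds steady, it may really be modified. Only then try glycosidases on the gentle extract, with an enzyme-free control. This comparison changes detergent and temperature together, so vary them separately if you need to know which matters.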